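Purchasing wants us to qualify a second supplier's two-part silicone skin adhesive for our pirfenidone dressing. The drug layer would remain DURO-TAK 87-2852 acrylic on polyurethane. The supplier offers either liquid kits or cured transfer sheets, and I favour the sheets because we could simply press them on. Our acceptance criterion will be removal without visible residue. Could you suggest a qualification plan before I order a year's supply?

Get samples of both forms before ordering. On your drug layer, Liveo MG 7-9850 silicone detaches during removal when applied as a finished film. It stays attached when coated as a liquid above 10 mg/cm² and cured in place at 80 °C for 20 minutes. Whether another silicone follows that pattern is unsettled, but if yours does, you would own a year's supply of sheets that fail your criterion.

Dry one sheet of drug-loaded acrylic for an hour at 80 °C and divide it. Press cured silicone onto half, at about 10 and 20 mg/cm². Coat the rest with liquid at those weights, following the supplier's mixing and heat-curing instructions. Confirm the loadings by weighing punched discs against uncoated ones. Then press strips onto a glove, peel them and examine the glove.

If the transfer sheets stay attached, repeat on excised skin and buy them if they pass. If they separate, curing on the acrylic is your first candidate. Choose the heavier coat if the lighter one sheds, and order liquid kits once those strips come off clean.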